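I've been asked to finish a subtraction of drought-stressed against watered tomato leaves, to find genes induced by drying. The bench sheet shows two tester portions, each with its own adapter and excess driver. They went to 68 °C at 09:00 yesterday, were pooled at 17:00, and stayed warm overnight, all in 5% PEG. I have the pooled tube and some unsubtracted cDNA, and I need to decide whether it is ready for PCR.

Were enough single strands left at pooling to make hybrids with both adapters? That becomes doubtful when the separate incubations run past about 18 hours. Annealing has then nearly stopped, and without a boost, such as taking PEG to 15%, there may be nothing to amplify.

But 09:00 to 17:00 is only eight hours, the ordinary duration for constant PEG. The overnight stretch came after pooling, so it was building the hybrids I want. Nothing needs changing. I'll dilute, fill in the ends, run the nested PCR, and check enrichment against the unsubtracted cDNA as usual.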